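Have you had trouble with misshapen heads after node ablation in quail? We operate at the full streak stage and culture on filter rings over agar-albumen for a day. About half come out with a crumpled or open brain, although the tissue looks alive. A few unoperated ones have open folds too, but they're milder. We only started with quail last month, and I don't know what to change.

I'd suspect the culture first, since your unoperated embryos have open folds too, and a wound would exaggerate any problem with tension. I'd try these in order:

- Mount the membrane taut but unstretched, with an aperture sized for quail. Wipe off thick albumen first so that the paper grips all round.
- Use fresh plates in a humid box at 37.5 to 38°C, with no pooled liquid.
- Keep ablations small and consistent, and spare the vitelline membrane.

Compare about eight unoperated, eight sham-cut and eight ablated embryos. Score closure at ten or more somites, since earlier open folds may just mean delay. If controls stay abnormal, try New culture on glass rings. If only ablated embryos do, stain for SHH or NOTO, as failed midline regeneration could be the cause.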